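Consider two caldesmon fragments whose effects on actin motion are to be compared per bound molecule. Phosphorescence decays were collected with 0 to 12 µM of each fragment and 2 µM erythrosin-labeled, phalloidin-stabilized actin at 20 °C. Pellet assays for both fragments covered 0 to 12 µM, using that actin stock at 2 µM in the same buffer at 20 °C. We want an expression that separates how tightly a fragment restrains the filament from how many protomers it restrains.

An anisotropy decay averages over restrained and unrestrained protomers, so it reveals an effect per molecule only when occupancy in that sample is known. Call this occupancy v, the moles of bound fragment per mole of actin.

When v is projected from Kd and Bmax fitted at a different actin concentration, it can be wrong for some constructs despite depletion correction. This behavior is sparsely documented, and matched pelleting is the test for it. Here both fragments were already pelleted at the optical experiment's 2 µM actin, under its conditions and across its range. We therefore take v directly from those binding data and proceed.

To describe the motion, model the probe as wobbling within a cone of half-angle θ. The final and initial anisotropies then satisfy √(r∞/r0) = cos θ(1 + cos θ)/2. Solving this quadratic in cos θ gives

θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Now suppose that binding is random and that a protomer is restrained whenever any of n nearby sites is filled. All n are empty with probability (1 − v)^n. Assigning the bare amplitude θ0 to that fraction and θsat to the remainder gives, approximately,

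θ(v) = θsat − (θsat − θ0)(1 − v)^n.

Calculate θ at every dose and fit this expression against v for each fragment. Setting n = 1 produces a straight line, so cooperativity requires a clear improvement over a linear fit. The simplifying assumptions make n an estimate.

Near v = 0, the angle falls with a slope of magnitude n(θ0 − θsat). Equal slopes can thus conceal different behavior, and both factors should be tabulated.

The derivation assumes unbundled filaments. Test this by turbidity and by FRET between separately labeled filament populations, which may overlook loose bundles. Actin in 20 mM MgCl2 provides the positive control.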